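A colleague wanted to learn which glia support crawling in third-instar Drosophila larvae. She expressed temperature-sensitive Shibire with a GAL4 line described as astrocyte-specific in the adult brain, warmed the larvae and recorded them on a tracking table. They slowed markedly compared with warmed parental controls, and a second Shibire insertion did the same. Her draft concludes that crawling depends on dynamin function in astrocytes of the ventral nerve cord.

The experiment shows that disrupting dynamin in cells expressing this driver slows crawling. Calling those cells astrocytes relies on a description from another stage and another region. In the larval cord, the line might also reach ensheathing, cortex or surface glia. Parental controls cannot expose this, and the second insertion is expressed by the same driver. The essential addition is a count of the labeled cells.

1. Cross the driver to UAS-histone-RFP and stain for Repo. Nuclei can be counted where tangled glial membranes cannot.
2. Use third-instar larvae with the same food and temperature history as the tracked animals. Image the full depth of the cord, and score the brain lobes separately.
3. Hide the reporter channel and assign every Repo-positive nucleus to a subtype by position and morphology. Astrocytes and ensheathing glia both border the neuropil, so add an astrocyte marker such as Gat. Then reveal RFP, noting any labeled Repo-negative cells too.
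4. For each subtype, divide its labeled nuclei by all its nuclei to obtain coverage. Divide labeled astrocyte nuclei by all labeled nuclei to obtain specificity. Compare totals with published counts for this stage and region.
5. Rewrite the conclusion to name every substantially labeled population. If ensheathing glia are labeled, say that crawling depends on dynamin in driver-expressing cells, including astrocytes and ensheathing glia. Expression in the brain or peripheral nerves would also leave the anatomical site open.
6. To narrow the claim, repeat the tracking with drivers verified in the same way that separate these populations, or spare one with GAL80. Slowing that persists when only astrocytes are targeted would support an astrocyte requirement.

Finding the reporter in additional cells makes them candidates without proving that they affect crawling. The line may also turn out to be clean, but its adult description cannot establish that.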